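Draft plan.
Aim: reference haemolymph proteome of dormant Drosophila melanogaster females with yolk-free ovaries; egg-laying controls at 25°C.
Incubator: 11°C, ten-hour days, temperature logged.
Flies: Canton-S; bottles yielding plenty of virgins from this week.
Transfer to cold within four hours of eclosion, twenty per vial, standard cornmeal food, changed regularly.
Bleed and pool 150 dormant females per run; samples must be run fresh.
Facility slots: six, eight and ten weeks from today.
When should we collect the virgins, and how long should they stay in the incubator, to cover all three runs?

With virgins available now, the easy schedule is to chill one large batch and draw on it at six, eight and ten weeks. That assumes dormancy holds for as long as the incubator stays cold. The familiar recipe of newly eclosed females, about 11°C and short days is built around scoring ovaries after a few weeks, when most are still previtellogenic. But dormancy in melanogaster is shallow. Development is greatly slowed, and with prolonged cold a growing share of females can begin depositing yolk without any warming. I cannot give the exact timing for this Canton-S stock, but six to ten weeks is long enough to make that a serious risk.

It matters especially for haemolymph, because yolk proteins travel through it from the fat body to the ovary. A minority of reproductively active females could shift a pool of 150 towards the egg-laying controls. One batch would also give three different ages and cold exposures, with survivors increasingly selected, so the runs would be poor replicates of one reference state.

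The other conditions look sound to me. Transfer within four hours precedes appreciable yolk deposition, the temperature log will expose warm excursions, and regular food changes guard against starvation and spoiled medium. None of these prevents gradual escape from arrest. Bleeding everyone early and freezing is excluded by the need for fresh samples, so the collection dates have to move.

Three weeks in the cold should be long enough to establish dormancy while keeping well short of the doubtful period. I would therefore collect separate cohorts three, five and seven weeks from today and give each exactly three weeks at 11°C. Keep turning over the bottles to supply them, collect perhaps 200 per cohort to cover losses, and rear the 25°C controls on a consistent schedule for each slot. As the one precaution, dissect about twenty from each cohort just before bleeding. If they are essentially all yolk-free, pool as planned; otherwise, bleed in small groups and pool only those whose ovaries prove yolk-free.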